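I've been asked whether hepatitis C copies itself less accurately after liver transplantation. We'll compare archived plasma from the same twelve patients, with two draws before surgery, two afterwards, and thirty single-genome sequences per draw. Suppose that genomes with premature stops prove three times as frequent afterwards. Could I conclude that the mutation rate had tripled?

That would be reading abundance as frequency of origin. A variant also becomes abundant when a few early examples multiply, without arising any more often.

Stops don't rule this out, since their carriers can propagate, probably on proteins from intact genomes in the same cell. One defective lineage expanding in the graft could produce the whole rise, and I'd wrongly blame the polymerase.

Before concluding anything, I need independent events. I'll test for APOBEC3 editing and handle any affected sites separately, leaving their repeats uncombined unless they show common ancestry. At ordinary sites, a match within 120 genomes almost certainly means inheritance. I'll line up all four draws per patient and count each identical stop once, at its first appearance. Only an excess that survives this recount, judged with exact Poisson uncertainty, would support a higher mutation rate.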